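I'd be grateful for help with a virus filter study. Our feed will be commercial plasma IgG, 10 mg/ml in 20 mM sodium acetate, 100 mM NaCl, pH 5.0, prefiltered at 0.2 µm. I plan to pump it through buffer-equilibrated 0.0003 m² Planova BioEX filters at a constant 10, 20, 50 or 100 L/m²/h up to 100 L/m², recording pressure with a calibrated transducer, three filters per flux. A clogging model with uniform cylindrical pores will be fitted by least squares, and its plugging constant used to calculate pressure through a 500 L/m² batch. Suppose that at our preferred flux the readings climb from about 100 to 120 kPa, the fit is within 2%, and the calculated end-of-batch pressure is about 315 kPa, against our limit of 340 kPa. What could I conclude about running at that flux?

The uniform-pore model assumes that deposits steadily narrow identical cylinders, so pressure follows P = P₀/(1 − kV)², where V is throughput. A real virus filter has interconnected voids of varying size, and IgG can foul it by adsorption, pore blockage or surface deposition. These mechanisms look almost identical early on and diverge sharply later.

Your rise from 100 to 120 kPa does extrapolate to about 315 kPa under that model. However, a linear rise gives about 200 kPa at 500 L/m², and complete pore blocking gives about 600 kPa. All three curves agree within 1% over the measured range, so a 2% fit cannot distinguish them. Even within your model, a reading of just over 121 kPa at 100 L/m² would use up the entire margin.

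You can conclude that this flux works to 100 L/m², but you have not established that a full batch stays below 340 kPa. Run replicate filters to at least 500 L/m², which takes only 150 ml each, using representative feed and a pressure cutoff.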